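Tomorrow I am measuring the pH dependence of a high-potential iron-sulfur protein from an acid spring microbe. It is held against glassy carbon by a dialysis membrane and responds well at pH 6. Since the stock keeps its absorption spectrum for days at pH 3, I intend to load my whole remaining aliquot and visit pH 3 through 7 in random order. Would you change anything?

Split the aliquot and drop the random order. An early visit to pH 3 could spoil every later point, because a protein that tolerates acid in solution may be irreversibly altered on carbon. The membrane only prevents escape.

Secure the data near pH 6, then spend one fresh portion on each successively lower pH. Bracket each exposure with scans at 6 and calculate the after-to-before ratio of baseline-subtracted peak areas. Accept clear waves whose ratio matches a control given the same exchanges at constant pH. Your protein may pass, but only testing on this surface will tell.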